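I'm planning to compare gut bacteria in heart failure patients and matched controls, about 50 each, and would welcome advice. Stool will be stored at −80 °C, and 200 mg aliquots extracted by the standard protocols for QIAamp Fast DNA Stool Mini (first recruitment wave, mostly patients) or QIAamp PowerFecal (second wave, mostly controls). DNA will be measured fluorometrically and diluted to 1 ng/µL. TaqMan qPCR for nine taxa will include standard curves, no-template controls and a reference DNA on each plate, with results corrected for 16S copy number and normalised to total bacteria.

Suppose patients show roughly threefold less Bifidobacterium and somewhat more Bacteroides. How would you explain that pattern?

Before we reach for biology, let's write down which samples meet which kit. Patients mostly get Fast DNA Stool Mini, whose standard protocol uses heat, chemicals and proteinase K without bead beating. Controls mostly get PowerFecal, which includes bead beating. Disease and lysis method are therefore largely confounded.

Now we look at the organisms. Bifidobacterium has a tough Gram-positive wall and is recovered much better with mechanical disruption, whereas Gram-negative Bacteroides lyses easily. Without beads we lose Bifidobacterium DNA, and Bacteroides becomes a larger share of the total. That is exactly our pattern, and a severalfold recovery difference is quite plausible, enough to explain all of it.

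Do our controls help? Dilution to 1 ng/µL, standard curves, reference DNA and copy-number correction all act after extraction. None restores DNA from unbroken cells, and normalising to total bacteria simply carries the bias into the proportions. Heart failure, diet or medication could produce a real shift too, but we cannot separate it here, and statistical adjustment would rest on the few participants who break the pattern.

So the likeliest explanation is extraction bias, and we should not attribute the result to heart failure. We should extract everything with one bead-beating kit, mixing patients and controls within batches and including a whole-cell mock community. If the first wave is already extracted, we go back to the frozen stool. Running a dozen or so homogenised samples through both kits would size the bias, and only a difference that survives uniform extraction deserves a biological explanation.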